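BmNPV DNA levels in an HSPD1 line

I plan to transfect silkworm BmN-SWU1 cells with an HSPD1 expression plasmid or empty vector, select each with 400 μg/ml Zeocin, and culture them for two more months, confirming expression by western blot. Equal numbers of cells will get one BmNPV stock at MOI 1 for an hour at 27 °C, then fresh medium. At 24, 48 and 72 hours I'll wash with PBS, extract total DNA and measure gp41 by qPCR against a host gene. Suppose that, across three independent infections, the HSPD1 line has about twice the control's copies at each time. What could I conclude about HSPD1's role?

I picture a cell first spending weeks under selection. Zeocin breaks DNA, and resistance may not protect it completely, which could matter because baculoviruses exploit the DNA damage response. However, the empty-vector cell goes through the same treatment. To explain a doubling, the two populations would need a substantial, lasting difference in damage or in which cells survived. That is less likely with pools than with single clones, and nothing here points to it.

Next, the cell meets virus for an hour. At MOI 1, roughly a third or more of the cells escape that first round. Infected cells stop dividing and are copying viral DNA well before 24 hours, while the others can divide until budded virus reaches them. Could the host denominator therefore create the difference? It would take about half as much host DNA for the same viral DNA. Unequal growth or loss of fragile cells in the PBS wash might contribute by 72 hours, but with equal starting numbers and slowly dividing cells, neither is likely to produce a twofold gap at 24 hours.

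I also consider inoculum left on the cells, since qPCR counts it too. Both lines receive the same stock, a medium change and a wash, and newly made genomes should greatly outnumber the input by 24 hours. The signal should therefore reflect productive infection.

I would conclude that HSPD1 overexpression increases cell-associated BmNPV DNA about twofold in these cells, supporting a role in promoting infection. The result does not identify the step, since better entry or more efficient genome replication could each give that persistent gap. It also does not establish that HSPD1 is required or that infectious yield doubles. For those further claims, I would use a knockdown and titrate budded virus, respectively.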